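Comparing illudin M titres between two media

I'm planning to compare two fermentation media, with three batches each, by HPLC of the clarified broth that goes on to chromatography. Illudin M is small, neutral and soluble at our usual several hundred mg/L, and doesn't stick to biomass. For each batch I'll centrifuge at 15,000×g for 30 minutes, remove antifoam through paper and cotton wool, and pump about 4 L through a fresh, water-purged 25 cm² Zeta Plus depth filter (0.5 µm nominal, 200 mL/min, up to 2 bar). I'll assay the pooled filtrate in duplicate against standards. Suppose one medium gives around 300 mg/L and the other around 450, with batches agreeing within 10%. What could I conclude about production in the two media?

Let's start with how much material we're handling. Four litres at 300 to 450 mg/L contains 1.2 to 1.8 g of illudin M, so the gap between the media is about 600 mg per batch. Any processing artefact has to be measured against that.

We might worry that the depth filter takes up product, particularly if one medium loads it with more debris. But a dissolved small molecule won't be sieved at 0.5 µm, and this one doesn't travel with the biomass. Being neutral, it also has little attraction to the filter's positive charge. A 25 cm² pad weighs roughly a few grams, so it would need to hold something like a fifth of its own weight in product, from one medium only, to create our gap. That is implausible for an ordinary cellulose and filter-aid pad. Weak adsorption might deplete the first filtrate, but we're pooling 160 mL for every square centimetre, which makes that loss small. Leftover purge water, perhaps a few tens of millilitres, dilutes both sets by around 1%.

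We should also consider whether product leaves with the antifoam, since the media may need different amounts. If we assume roughly 1 mL of antifoam per litre and a thirtyfold preference for that phase, we lose only about 3%. We would need to lose a third to turn 450 into 300. Liquid retained in the paper, cotton wool or pellet costs us volume without changing the concentration.

So we can conclude that the second medium gives about 1.5 times the illudin M titre, an extra 150 mg/L, under these culture and harvest conditions. The difference is well beyond the 10% batch spread, and the filtrate should represent the broth liquid fairly. Whether the gain comes from more biomass or more production per gram would take biomass measurements, but the titre comparison stands.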